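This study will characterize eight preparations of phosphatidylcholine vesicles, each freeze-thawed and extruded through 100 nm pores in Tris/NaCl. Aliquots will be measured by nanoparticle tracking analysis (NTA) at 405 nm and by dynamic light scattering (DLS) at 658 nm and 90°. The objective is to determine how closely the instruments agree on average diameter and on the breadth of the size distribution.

NTA distributions will remain number-weighted. For these vesicles, thin-shell intensity conversion scarcely improves agreement in means and typically puts relative variance about 40% below the DLS polydispersity index (PDI), making preparations appear more uniform.

After excluding short tracks, we will estimate each distribution by iterative maximum likelihood, beginning flat and ending once chi-squared between measured and predicted mean squared displacement histograms changes by less than 1%. For all eight preparations, we will compare the unconverted mean with the cumulant DLS diameter, and the unconverted variance divided by squared mean with PDI.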